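Choose the bile dose with the bacteria present

In gut epithelial cultures with a low-oxygen apical side, bile and commensal bacteria can each wreck a monolayer that survives both together. Within a day, fasted-state bile alone kills most cells, although the same dose is harmless in air. Bacteria alone break the barrier and raise TNF-α and IL-10. With both present, the cells live, the barrier holds, and both cytokines are lower than with bacteria alone. This happens in primary human duodenal monolayers cultured with dendritic cells and a four-strain commensal community.

Watch for this whenever you build a low-oxygen gut model by requiring each ingredient to be harmless before adding the next. That rule can make you dilute the bile, cut the inoculum or abandon the model without ever trying the condition that works.

The bacteria may ease the cellular stress of bile plus low oxygen, while bile may restrain bacterial growth or act directly on host cells. Alternatively, the bacteria may simply lower the effective bile dose.

In this model, add bile and bacteria together. Use 4 mM bile salts (1.95 mM taurocholate, 1.95 mM glycochenodeoxycholate and 0.1 mM tauroursodeoxycholate) with 1 mM phosphatidylcholine and 10^4 bacteria of each strain per 24-well insert. Keep bile-only and bacteria-only controls, but do not require them to stay healthy.

Mutual protection is established for one donor, one community and one bile recipe over 24 hours of static culture. Bile at 4 mM also protects monolayers grown at an air–liquid interface from bacterial damage. Protection depends on dose: at the fed-state level of 12 mM, the barrier of submerged cultures fails even with bacteria.

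For any other setup, run 0 and 4 mM bile, each with and without your bacteria, in triplicate on one plate under your final oxygen conditions. Read live/dead staining and Lucifer Yellow permeability at 24 hours, and at your endpoint if later, because dead monolayers can look intact.

Let the combined wells decide. If they match wells with neither bile nor bacteria, keep 4 mM even when both single-ingredient controls fail. Otherwise, first try titrating bile in the complete system, for example at 0, 2, 4 and 8 mM, and take the passing dose nearest 4 mM.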